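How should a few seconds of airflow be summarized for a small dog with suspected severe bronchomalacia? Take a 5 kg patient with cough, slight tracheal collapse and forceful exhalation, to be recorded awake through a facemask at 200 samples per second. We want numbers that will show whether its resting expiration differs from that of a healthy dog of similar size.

Begin with expiratory flow Q(t), lasting a time Te. In an interval dt, the dog exhales Q dt, so that interval's width on a volume axis is proportional to its flow. Slow stretches therefore shrink almost to nothing.

Such dogs with severe bronchomalacia exhale rapidly and then continue at low flow for about three quarters of Te. The loop compresses this stretch and is neither scooped nor flattened, so concavity fails to distinguish them.

To restore the stretch, weight every instant equally. Let t25 be the time from the start of expiration at which flow falls below 25% of its peak. Then:

Low-flow fraction = (Te − t25) / Te.

Now let VT be tidal volume. The volume still to be exhaled is V(t) = VT − ∫₀ᵗ Q(s) ds. Normalizing its area over expiration gives:

Area (%) = 100 × ∫V(t) dt / (VT × Te).

Constant flow yields 50%, and early emptying yields less. Both indices clearly separate affected from healthy dogs.

For this patient, compute both over 5–10 clean breaths, treat a fraction above 0.14 or an area of 31% or less as an unvalidated starting flag, and obtain the diagnosis by bronchoscopy.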